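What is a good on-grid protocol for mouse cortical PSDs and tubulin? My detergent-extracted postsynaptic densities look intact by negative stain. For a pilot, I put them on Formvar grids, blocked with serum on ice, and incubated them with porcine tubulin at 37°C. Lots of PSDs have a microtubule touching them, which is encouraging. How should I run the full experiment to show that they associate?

Add a second serum block at 37°C before the grids meet tubulin, and repeat the pilot that way. Film blocked only on ice can hold many microtubules once warm, even without PSDs, so some of your contacts may be accidental. One unproven explanation is that warming uncovers fresh sites. Simply prewarming in buffer would supply no protein to cover them.

Prepare 10% normal goat serum in 20 mM Tris-buffered saline (pH 7.5), adding protease inhibitor cocktail at 1:100 to limit proteolysis. Working on ice, give each grid 10–15 minutes on PSDs, 10 minutes on the serum, and 3 minutes on 5% BSA in the same saline. Wash in cold tubulin buffer (80 mM PIPES at pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA).

**Now give it 15 minutes at 37°C on the serum with inhibitors**, followed by a quick buffer wash.

Place it on cold tubulin (for example, 2 mg/mL, rich in microtubule-associated proteins) containing 1 mM GTP and 5% glycerol, and move it into a humid box at 37°C. Stop at roughly 5 minutes, before fields become crowded, using 1% glutaraldehyde for 5 minutes at room temperature. Wash and negatively stain.

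The warm block rests on largely qualitative evidence from one system, so measure your own background. Run PSD-free grids unblocked, cold-blocked, and twice-blocked, counting microtubules per random field. The first should show polymer and the last hardly any. If the last is still littered, block longer at 37°C and recheck.

Then score PSDs against similarly sized, identically treated latex beads. Include tubulin alone, whose mesh-like particles can mimic PSDs and should set your counting cutoff (try 200 nm initially), and PSDs with only GTP, which can damage them. Exceeding the bead background supports association, but leaves open whether PSDs capture or nucleate microtubules.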